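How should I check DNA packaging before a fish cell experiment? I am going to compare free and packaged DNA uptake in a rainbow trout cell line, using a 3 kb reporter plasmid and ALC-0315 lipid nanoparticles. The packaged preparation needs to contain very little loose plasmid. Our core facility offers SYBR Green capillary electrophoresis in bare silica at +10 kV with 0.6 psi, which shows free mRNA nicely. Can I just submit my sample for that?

Ask for a different run. With those settings, loose plasmid sits under the main particle peak. Have the facility apply a dynamic neutral coating to suppress electroosmotic flow and switch to −10 kV, keeping 0.6 psi. Free DNA then comes out first. Experience of both effects is limited to one plasmid and to traces that weren't quantified, so send controls.

Include plasmid alone, intact particles and particles with two known plasmid spikes, for both modes. Also send a propanol-disrupted aliquot, which should enlarge the same early peak as the spikes. Estimate free and total DNA from intact and fully disrupted aliquots with matrix-matched standards, since packaged DNA is dimmer and area shares mislead.

Why does the plasmid hide? DNA and these particles have similar electrophoretic mobilities. Probably they occupy different streamlines in the pressure-driven flow and end up at similar speeds, but that explanation is unproven.

Use the mode in which a separate peak grows by the spiked amounts. If neither manages it, get an independent assay before treating your cells.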